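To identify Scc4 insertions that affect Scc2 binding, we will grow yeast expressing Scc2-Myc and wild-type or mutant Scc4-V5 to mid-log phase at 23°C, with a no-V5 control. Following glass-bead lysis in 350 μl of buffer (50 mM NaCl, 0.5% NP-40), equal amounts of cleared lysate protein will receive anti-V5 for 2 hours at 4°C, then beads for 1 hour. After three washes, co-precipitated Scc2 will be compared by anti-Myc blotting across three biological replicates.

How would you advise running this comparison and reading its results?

Consider what an Scc4 molecule goes through. It folds and meets Scc2 in growing cells at a mild 23°C, is briefly shaken with glass beads, and then spends a little over three hours in cold lysate before washing. Scc4 wraps around the Scc2 N-terminus through an extensive interface, so the wild-type complex should survive 50 mM NaCl and 0.5% NP-40. A weakened mutant might let go during the wait, but that would still reflect the binding defect you are seeking.

Lysis also exposes both proteins to vacuolar proteases, and an insertion could make Scc4 less stable or less abundant. A severalfold loss of bait would mimic poor binding despite equal total protein. That is possible for an individual mutant, but it is readily seen on a V5 blot. Nonspecific Scc2 sticking at low salt would matter only if it approached the wild-type signal, which is unlikely and which your no-V5 control measures.

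I would run the comparison as planned, with protease inhibitors, cooling between bead-beating bursts and matched wash times. Blot inputs and precipitates for both Myc and V5 within the linear range, subtract the no-V5 background, and compare Myc per recovered V5 with wild type. Expect clear Scc2 recovery with wild type and little in the control. A reproducibly lower ratio with normal Scc2 input identifies an insertion that impairs association, while a similar ratio indicates retained binding. If a mutant yields very little V5, treat its binding as unresolved.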